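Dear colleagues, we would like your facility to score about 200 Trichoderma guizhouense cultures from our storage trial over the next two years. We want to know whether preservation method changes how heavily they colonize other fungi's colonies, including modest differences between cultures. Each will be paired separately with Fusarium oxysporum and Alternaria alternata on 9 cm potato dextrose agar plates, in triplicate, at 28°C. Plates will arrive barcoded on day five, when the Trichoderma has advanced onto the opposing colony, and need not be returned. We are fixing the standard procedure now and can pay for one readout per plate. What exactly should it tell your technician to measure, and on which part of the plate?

The cheapest readout would be the distance the Trichoderma front has advanced, or the fraction of the opposing colony it covers. Both describe how far it has travelled, whereas you are asking how heavily it colonizes. A sparse web and a dense mat can reach the same line, and cultures that have covered the opponent would all receive the same score. Triplicates would not recover that missing information.

Grading density from photographs does not solve this. Pale Trichoderma hyphae are hard to distinguish from Fusarium mycelium, while dark Alternaria gives an entirely different background. Green colour mainly reports conidiation, which storage could alter independently of colonization. Colony counts would be dominated by spores, and total weight or ergosterol would include both fungi.

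Since you do not need the plates back, we can sample destructively and quantify Trichoderma DNA. About 1,200 extractions will cost more than imaging, but this measures growth both on and within the opposing colony. Conidia will contribute, so it remains an estimate of total Trichoderma material. I would avoid dividing by the opponent's DNA, because killing the opponent could raise that ratio without any additional colonization.

The sampling position matters as much as the assay. A small plug near the advancing front would be very sensitive to placement, and material from the Trichoderma side would measure its growth on agar. Taking the whole opposing colony averages out patchiness, and its pigmented underside should help locate the boundary. Frozen samples also allow comparable processing across two years.

On day five, outline the opposing colony from beneath, excise it whole with its overgrowth, freeze and homogenize it. Measure a single-copy Trichoderma-specific target by qPCR, reporting copies per square centimetre excised. Include an extraction spike to correct for recovery, and the same DNA standards in every run. I am fairly confident this will resolve modest differences better than visual scoring.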